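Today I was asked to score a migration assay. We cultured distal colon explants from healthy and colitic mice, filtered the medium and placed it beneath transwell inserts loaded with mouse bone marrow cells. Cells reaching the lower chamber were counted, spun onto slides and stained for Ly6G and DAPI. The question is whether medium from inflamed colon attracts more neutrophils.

These counts arise when marrow cells cross a membrane towards soluble attractants and are then labelled. Ly6G misleads when distal mouse colonocytes are among the cells scored, since they express it even in health. That situation calls for an independent neutrophil marker and epithelial exclusion. Here the explant medium was filtered, so every cell on my slides came from marrow. I will score Ly6G-positive cells as neutrophils in the normal way, multiply their fraction by the total number of migrated cells and compare the two kinds of medium.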